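Desalting is meant to ready peptides for a mass spectrometer. But with peptides from immune cells, the routine cartridge can pass along detergents and polymers that probably weaken the signal. A cleanup that retains water-loving molecules can reveal more peptides. The general point is that a purification may deliver troublemakers along with its intended product.

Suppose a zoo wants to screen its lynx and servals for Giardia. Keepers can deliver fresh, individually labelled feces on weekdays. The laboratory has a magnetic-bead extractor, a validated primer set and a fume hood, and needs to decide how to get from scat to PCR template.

Here, too, a messy material gets one standard purification before a sensitive measurement, and anything that tags along may mute the result. The beads stand where the cartridge stood, with fecal residues in place of detergent. The chemistry differs, since the victim is now an enzyme, but the error would again be omission: infected animals declared clear.

In domestic cats, direct bead extraction can leave almost every sample inhibited. Washing beforehand cuts the PCR delay by three to four cycles. Whether wild cats benefit needs checking.

The zoo should mix 100 mg of feces with 1 mL of 2:1 chloroform:methanol, using the hood and resistant tubes, then centrifuge, dry the solids at 40°C and extract them. The solvent dissolves lipids but little DNA. Unwashed portions provide the comparison. Keep the wash if added control DNA amplifies sooner in washed extracts and known positives amplify no later.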